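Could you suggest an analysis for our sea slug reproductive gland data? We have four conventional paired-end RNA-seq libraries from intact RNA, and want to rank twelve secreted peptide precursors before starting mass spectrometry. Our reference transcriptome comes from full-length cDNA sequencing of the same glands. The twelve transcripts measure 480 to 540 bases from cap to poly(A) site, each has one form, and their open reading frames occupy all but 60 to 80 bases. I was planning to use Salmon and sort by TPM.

Your plan is suitable. Whole-transcript TPM can mislead for peptide genes when a long 3′ untranslated region gathers most of the reads while the coding sequence gets few. Your full-length sequences show that these transcripts are mostly coding, with only a few dozen untranslated bases. Practically every fragment from them will overlap the reading frame, so TPM already measures the RNA you care about.

1. Index the complete gland transcriptome, so that reads from other genes have somewhere correct to map.
2. Run Salmon on each library with the appropriate library type, and review the mapping rates and agreement among replicates.
3. If any precursors are too similar for the reads to distinguish, report their combined value.
4. Order the twelve by mean TPM, and show the four individual values alongside it. Treat neighbours that swap places between libraries as roughly tied.

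Use that order to set priorities for mass spectrometry. Expect some differences when the peptide measurements arrive, since precursors can vary in how efficiently they are translated and processed, and their products can vary in stability.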